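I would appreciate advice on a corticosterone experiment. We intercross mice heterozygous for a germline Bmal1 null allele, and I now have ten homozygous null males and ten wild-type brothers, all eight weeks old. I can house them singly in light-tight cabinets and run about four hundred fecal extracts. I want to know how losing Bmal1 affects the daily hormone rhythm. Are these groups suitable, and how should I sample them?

The standard approach is to assign groups by genotype and assume the mutants lack the protein. Its weakness appears in conditional knockouts, where Cre must do the deleting. One copy of Crh-IRES-Cre can leave BMAL1 in floxed CRH neurons, making two copies and homozygous Cre-only controls necessary. Reports on that are mixed, so check by staining if you ever use that cross.

Your mice inherited two null alleles. No cell depends on recombination to lose the gene, so compare the brothers you have.

Habituate them to the cages for a week, give them one day of darkness, and then collect feces in four-hour bins for three more dark days. That makes 360 samples. For each animal and day, divide the mean at circadian times 10–18 by the mean at 22–6, with projected lights-off as time 12. Inspect individual profiles and run a Rayleigh test on peak times to help separate scattered rhythms from flat ones.

Describe any difference as a whole-body effect, since the suprachiasmatic nucleus and adrenal glands also lack BMAL1.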